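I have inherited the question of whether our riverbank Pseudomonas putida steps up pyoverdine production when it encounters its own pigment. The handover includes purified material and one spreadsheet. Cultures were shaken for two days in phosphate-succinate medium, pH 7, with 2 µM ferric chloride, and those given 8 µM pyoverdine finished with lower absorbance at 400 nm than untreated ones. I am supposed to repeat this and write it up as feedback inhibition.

Before calling it inhibition, I need to ask why the controls made so much. Ferric chloride at that level probably left them short of iron. Added pyoverdine would deliver iron and lower production, hiding any induction.

I need a control that is switched off. Fresh 2 µM ferrous sulfate can hold synthesis down for two shaken days without a chelator, even though Fe(II) oxidizes in air.

I will put iron-free medium in acid-washed flasks and add 0, 1, 4 or 8 µM pyoverdine first, so it can bind iron before precipitation. Then I will dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm and immediately add 2 mL per liter. Ferric flasks will run alongside. Two days after a light inoculation, net synthesis in µM will be supernatant A400/0.019, at 1 cm, minus the dose.

The evidence for this baseline comes from one strain, so my ferrous controls must grow and stay nearly pigment-free. Otherwise, I will titrate to the lowest repressing iron level. Induction by 1 µM pyoverdine would argue against simple sequestration, provided 1 µM iron alone still represses.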